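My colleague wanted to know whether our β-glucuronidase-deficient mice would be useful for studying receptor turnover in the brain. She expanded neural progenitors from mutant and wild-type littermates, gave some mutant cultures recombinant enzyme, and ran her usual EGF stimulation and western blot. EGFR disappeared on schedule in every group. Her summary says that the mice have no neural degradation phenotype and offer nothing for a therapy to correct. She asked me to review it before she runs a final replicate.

Her blots support a narrower statement, which is that these progenitors degrade EGFR. Receptors reach lysosomes by different routes, and storage disease can block one cargo while sparing another. Human neurons lacking this enzyme can clear EGFR yet retain the coxsackievirus and adenovirus receptor (CAR), a fault that enzyme corrects and that progenitors may not show. Another replicate would share both blind spots, so I recommended changing the cells and adding a receptor.

1. Differentiate the cultures into neurons, with wild-type, mutant and enzyme-treated mutant groups. Keep progenitors alongside to assess stage dependence.
2. Confirm that both receptors are detectable. CAR complements EGFR because its uptake depends on lipid rafts, actin and dynamin.
3. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob protein, at 200 ng/mL for 15 minutes at 4°C. Change to ligand-free medium at 37°C to synchronize entry.
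4. Harvest at 0, 0.5, 4 and 24 hours for EGFR and at 0, 0.5 and 2 hours for CAR. These starting conditions come from human progenitors, so adjust them until wild-type neurons show clear loss.
5. Immunoblot and calculate percent remaining as 100 × (receptor/actin at time t) ÷ (receptor/actin at baseline). Assess genotype and treatment for each receptor separately.
6. Co-stain each receptor with LAMP1 to check lysosomal arrival. Consider surface labeling and a lysosomal inhibitor, because whole-cell blots cannot separate failed uptake from failed digestion. Blot LC3-II as a separate readout of disease and rescue.

If only CAR persists, she should report a cargo-selective endolysosomal defect and state whether enzyme reverses it. If both receptors clear, her conclusion covers those two.

The human evidence is narrow, lacks isogenic controls and does not prove that entry route is the cause. Mice may behave differently, which her littermate comparison will let her check.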